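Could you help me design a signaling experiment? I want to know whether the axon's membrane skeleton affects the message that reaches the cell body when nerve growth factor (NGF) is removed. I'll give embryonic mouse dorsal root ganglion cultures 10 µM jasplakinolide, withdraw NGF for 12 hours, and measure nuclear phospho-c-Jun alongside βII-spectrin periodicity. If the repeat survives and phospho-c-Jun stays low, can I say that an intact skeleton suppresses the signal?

Test "intact" first. In your system, this dose keeps spectrin periodic but leaves occasional stretches unstained, whereas withdrawal alone reduces order without reducing coverage. Your treatment changes two properties of the skeleton.

Co-stain tubulin and pick distal axons from that channel alone. Measure the fraction of their length carrying spectrin, then score periodicity separately. Run drug and vehicle with and without NGF, for phospho-c-Jun too. If coverage drops, periodicity alone cannot justify crediting an intact lattice. Present the signaling result beside both measures, as an effect of actin stabilization.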